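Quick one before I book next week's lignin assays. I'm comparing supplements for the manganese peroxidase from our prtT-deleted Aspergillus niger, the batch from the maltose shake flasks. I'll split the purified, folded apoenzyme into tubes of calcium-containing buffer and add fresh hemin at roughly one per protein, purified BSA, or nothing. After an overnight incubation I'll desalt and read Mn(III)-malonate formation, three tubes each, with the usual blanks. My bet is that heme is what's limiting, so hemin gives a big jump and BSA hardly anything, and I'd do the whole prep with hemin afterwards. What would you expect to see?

Manganese peroxidase needs heme to turn over, and this material is described as purified, folded apoenzyme. Calcium is present to support the structure around the heme pocket, so fresh hemin at about one equivalent has a good chance of restoring activity overnight.

Could BSA give a similar rise? In a growing culture, added protein might protect a secreted enzyme from proteases or affect heme availability, so a benefit there would be ambiguous. Here there are no cells, and purification from a prtT deletion strain should leave little protease. BSA might reduce losses on tube walls or the desalting column, preserving any holoenzyme already present, but it cannot supply the missing cofactor. Purified albumin should carry far too little heme to rival the deliberate addition.

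Could hemin give a signal without reconstituting anything? Free hemin has weak peroxidase activity, and desalting may not remove all that sticks to protein. However, it is a poor catalyst of Mn(II) oxidation compared with the enzyme's dedicated manganese site, so it is unlikely to mimic a large rate of Mn(III)-malonate formation. The usual blanks should handle background absorbance and nonenzymatic drift.

Conversely, I wonder whether real heme limitation could be hidden. Hemin can aggregate, and some apoenzyme may have a pocket that does not reload readily. Fresh reagent, folded protein and a long incubation make complete failure unlikely, though recovery could be partial. Because BSA is in separate tubes, it cannot compete for the added hemin.

I expect a large increase with hemin, low activity with no supplement, and little or at most a modest gain with BSA. I am fairly confident of that ordering, though less so of the final specific activity. I would book the assays as planned and treat the whole prep with hemin once the tubes confirm it.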